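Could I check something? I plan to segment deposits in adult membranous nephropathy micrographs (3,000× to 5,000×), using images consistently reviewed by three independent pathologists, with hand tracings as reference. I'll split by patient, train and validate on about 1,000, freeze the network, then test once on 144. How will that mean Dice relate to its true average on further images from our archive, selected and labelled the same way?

If I imagine this score proving misleading despite a clean patient split and a frozen network, I would look first at the tracings, which neither safeguard examines. Deposits have indistinct edges, especially when partly resorbed, so pathologists will disagree and ambiguous images will score lower. To bias your estimate, though, that disagreement would have to differ systematically between the test images and later ones. With the same labelling process, it is already part of both averages.

I would next wonder whether review by three pathologists favours clear images. That could flatter performance on unselected micrographs, but you are asking about images selected the same way, so it doesn't affect this comparison either.

That leaves sampling error. If I assume a rough per-image standard deviation of 0.10 to 0.15, then 144 independent images give a standard error near 0.01. Several images per patient would increase it somewhat, so I would bootstrap the interval by patient.

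I expect your test mean to be an essentially unbiased estimate of this network's true average on further such images, about as likely to be high as low, and probably within roughly 0.02 to 0.03 Dice.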